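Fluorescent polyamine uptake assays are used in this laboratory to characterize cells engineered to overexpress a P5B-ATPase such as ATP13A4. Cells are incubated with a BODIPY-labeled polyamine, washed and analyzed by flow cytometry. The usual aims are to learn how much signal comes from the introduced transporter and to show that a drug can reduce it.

1. For ATP13A4, choose the competing substrate MGBG, or methylglyoxal bis(guanylhydrazone). Benzyl viologen lowers native uptake in some cells but can miss overexpressed ATP13A4 activity entirely, falsely suggesting that the transporter contributes nothing.
2. Prepare parental, wild-type and catalytically dead (D486N) cultures, each with drug or vehicle. The mutant provides a baseline that needs no inhibitor.
3. Use heat-inactivated serum to curb oxidation, and omit aminoguanidine because it may disturb endosomal uptake.
4. Apply 10 µM MGBG for 30 minutes, followed by 1 µM probe for two hours. Wash and measure promptly with a viability stain, since overexpressers tolerate MGBG poorly.
5. Calculate the background-corrected difference between wild type and mutant in each condition. The vehicle difference estimates transporter activity, and 1 − (drug difference/vehicle difference) gives the fraction blocked, which may be incomplete.
6. Pilot both drugs whenever the line or transporter changes, because the overexpression evidence is limited to one background. MGBG has other targets, so attribute uptake through the mutant comparison.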